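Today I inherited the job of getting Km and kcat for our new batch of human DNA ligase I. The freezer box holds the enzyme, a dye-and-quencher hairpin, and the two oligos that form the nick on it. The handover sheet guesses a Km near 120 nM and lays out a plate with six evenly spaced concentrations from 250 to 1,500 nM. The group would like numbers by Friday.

My signal will arise in two stages: the ligase seals the nick, and the beacon reports it by brightening. Slopes measure the enzyme only while the reporting keeps up. Above roughly 300 nM it may lag, so nearly this whole plate could give me falsely low rates that resemble inhibition.

I'll replace it with triplicates at 11, 22, 45, 75, 110, 150, 190 and 225 nM, using about 1 nM enzyme and saturating ATP. I have little evidence about this hairpin's ceiling, so I'll also watch 300, 600 and 1,200 nM and cut safely below any lag or drop.

If rates drop, I need an end-labelled substrate without quencher, short matched reactions across the range, and a urea gel. I won't entertain inhibition unless fraction ligated times concentration drops as well.

I'll convert slopes using the sealed-minus-nicked calibration, fit Michaelis–Menten, and divide Vmax by enzyme concentration. Reaching only about two-thirds of Vmax costs precision, so I'll refit without the top point and list my exclusions on Friday.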